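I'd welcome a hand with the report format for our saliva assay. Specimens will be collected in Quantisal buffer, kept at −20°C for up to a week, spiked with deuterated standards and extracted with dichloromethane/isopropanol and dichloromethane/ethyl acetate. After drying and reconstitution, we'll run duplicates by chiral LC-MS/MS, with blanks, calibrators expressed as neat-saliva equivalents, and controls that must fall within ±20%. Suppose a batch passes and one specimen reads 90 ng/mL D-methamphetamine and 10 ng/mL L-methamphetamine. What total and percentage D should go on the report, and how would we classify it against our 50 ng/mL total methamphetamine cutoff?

Your instrument responds to ions with methamphetamine's mass transitions at each enantiomer's retention time, measured against the deuterated standard. Extraction losses and ion suppression affect both nearly equally, so they largely cancel. Because your calibrators are already neat-saliva equivalents, you should not multiply again for the Quantisal dilution.

Loss during storage would escape that correction, since the standards go in afterwards. However, methamphetamine is a stable molecule, and a week frozen in collection buffer should cost little. Any loss would mean the original concentration was higher, so it could not undo a positive result, and it should not favour one enantiomer enough to shift the percentage.

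Could something else supply the signal? A specimen without methamphetamine should show internal standard peaks but no qualifying analyte peaks. An isomer such as phentermine would have to match both retention and fragmentation, and carryover should show in your blanks. At least half of the measured total would have to be spurious to change the classification, which is implausible in a passing batch. Even a 20% overestimate would leave the true total above 80 ng/mL.

I would word the report as: "Total methamphetamine 100 ng/mL in neat oral fluid (D-methamphetamine 90 ng/mL, L-methamphetamine 10 ng/mL); 90% D-isomer. Positive at the 50 ng/mL total methamphetamine cutoff." If you add an interpretation, the D predominance is inconsistent with use of an L-methamphetamine inhaler alone, but does not distinguish prescribed from illicit use.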